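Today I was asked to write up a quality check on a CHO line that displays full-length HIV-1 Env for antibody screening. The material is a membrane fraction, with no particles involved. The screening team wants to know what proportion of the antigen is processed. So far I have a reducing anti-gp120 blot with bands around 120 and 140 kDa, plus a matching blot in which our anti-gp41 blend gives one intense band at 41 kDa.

That intense band tells me that some Env is cleaved. It cannot tell me that all of it is, because a blend can bind free gp41 well and still overlook gp160, which can migrate near 140 kDa. If I count the upper band as gp120 and am wrong, I inflate cleavage by its whole share. I'll treat it as probable precursor. The discrepancy is unexplained and comes from a single viral clone, so CHO membranes need their own checks.

First comes the test that matters most. After confirming that our Env has the epitope, I'll probe a duplicate blot with 2F5 at 2 µg/ml, which recognizes the membrane-proximal external region of gp41. My controls will be known gp160 and parental CHO membranes. A specific signal on the upper band, however weak, with none on the lower, points to precursor. I can only interpret an empty lane if a comparable load of gp160 is visible.

Second, I'll denature and reduce an aliquot, digest it to completion with PNGase F, and detect with anti-gp120. Two gp120 glycoforms should merge near 60 kDa, whereas gp120 plus precursor should give about 60 and 90 kDa. Endo H won't do, since it can leave both near 90 kDa.

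Third, I'll run lectin blots at about 2 µg/ml. GNA should prefer a mannose-rich precursor. AAL, which binds fucose, often prefers the lower band but may stain both. These are only supporting evidence, since different sugars don't establish whether the polypeptides are the same.

Finally, with the bands assigned, I'll calculate lower/(lower + upper) from unsaturated, background-subtracted anti-gp120 intensities, leaving the anti-gp41 signals out. Transfer, antibody binding and gp120 shedding make that approximate. If the checks agree on precursor, I'll report a mixture of cleaved and uncleaved Env, noting that this fraction includes internal membranes as well as the cell surface.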